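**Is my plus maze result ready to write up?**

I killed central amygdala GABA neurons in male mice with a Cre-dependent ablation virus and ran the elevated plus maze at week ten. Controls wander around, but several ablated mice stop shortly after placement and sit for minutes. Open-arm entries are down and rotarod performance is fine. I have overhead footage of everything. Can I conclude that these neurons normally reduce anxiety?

**Best answer:** Not yet, because those mice could be having seizures or recovering from them. Epilepsy can develop a month or two after this ablation, and being put somewhere unfamiliar seems to set it off, although that link is only an informal observation. A mouse could pass the rotarod between attacks.

Get your footage scored blind for twitching, nodding, clonus and falling, and ask whether any animals died unexpectedly. Even if that turns up nothing, you need EEG synchronized with video while they are on the maze.

Fit both groups with frontal and parietal skull screws and a cerebellar reference, and sample at 1 kHz. Capture several days at home, the move and the whole trial. Check whether the sitting coincides with spiking or follows a large discharge that gives way to a flat trace. Report how many mice seize, then score the maze with and without seizure and recovery periods.

Any surviving difference might still come from chronic epilepsy. For your claim about normal function, use acute reversible inhibition, also with EEG.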